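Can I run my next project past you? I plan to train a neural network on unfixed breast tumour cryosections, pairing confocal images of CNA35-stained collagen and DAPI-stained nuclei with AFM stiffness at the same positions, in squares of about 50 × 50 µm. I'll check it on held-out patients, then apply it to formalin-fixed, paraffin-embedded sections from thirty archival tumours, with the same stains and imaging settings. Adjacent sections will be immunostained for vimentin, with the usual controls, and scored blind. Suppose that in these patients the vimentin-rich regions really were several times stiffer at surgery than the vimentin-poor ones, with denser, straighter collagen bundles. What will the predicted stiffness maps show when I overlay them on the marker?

Let's start with what the network sees. It gets collagen and nuclear images and learns which patterns accompany high stiffness in unfixed tissue. Formalin will stiffen the archival material enormously, but we never indent that material. We only need the visible patterns to survive.

So could fixation and embedding distort those patterns enough to mislead us? We should expect some shrinkage, roughly 10–20% in length, and perhaps modest changes in fibre spacing and waviness. To lose the association, though, processing would have to make dense, straight bundles resemble loose, wavy collagen across many 50 µm squares. Formalin largely holds that architecture in place, which is why these differences remain recognisable in routine histology. A severalfold contrast with a clear structural basis should survive.

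Next we have brightness. Identical settings do not guarantee identical signal, because section thickness, probe binding and autofluorescence can differ. CNA35 does stain collagen in paraffin sections, provided we avoid denaturing the triple helix with heat retrieval, and here the vimentin staining is on a separate slide. A broad intensity shift could bias or compress our predictions, but it is unlikely to reverse regions within one section. Our held-out patients validate only unfixed tissue, so we would need some matched, processed samples before trusting absolute values.

Finally, adjacent sections do not contain exactly the same cells. An offset of a few micrometres is small against our squares, so with good registration it should only blur the boundaries.

When we overlay the maps, we should see higher predicted stiffness in the vimentin-rich regions, following their denser, straighter collagen, and lower values in the vimentin-poor regions. The direction and spatial pattern should hold, although the predicted fold difference may not match the one at surgery.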